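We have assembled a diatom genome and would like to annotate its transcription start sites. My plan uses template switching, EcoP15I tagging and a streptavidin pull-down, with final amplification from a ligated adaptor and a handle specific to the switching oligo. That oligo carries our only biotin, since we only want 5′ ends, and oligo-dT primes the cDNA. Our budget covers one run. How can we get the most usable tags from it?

Best answer: “Our only biotin” tells me your oligo-dT has a bare 5′ end, which can cost you reads through artifacts carrying that primer's sequence. Have both oligos synthesized with 5′ biotin-TEG to curb them.

Although this pulls down 3′ fragments too, your PCR still selects start sites, because exponential growth requires the switching oligo's handle. Keep that handle off the oligo-dT.

The gain is poorly documented and its size is unknown. When reads arrive, tally the share containing the primer, forward or reverse-complemented, before discarding any.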